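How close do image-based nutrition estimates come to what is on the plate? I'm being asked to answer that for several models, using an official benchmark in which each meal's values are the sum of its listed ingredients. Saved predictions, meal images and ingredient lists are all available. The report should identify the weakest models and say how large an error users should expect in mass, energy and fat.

The size of the error is where I could go most wrong. In Nutrition5k, the worst models by mean absolute error generally stay worst after label correction. Yet wildly overstated weights, affecting not even 1% of test meals, make agreement limits for my three targets up to an order of magnitude wider. A sensible ranking therefore wouldn't vouch for the labels. Other benchmarks may be cleaner or worse, so I'll examine this one, official or not.

Working without the model outputs, I'll review the highest and lowest values of every target, unusual ingredient quantities, and mismatches between ingredient sums and meal mass. Each gross weight error gets a correction supported by independent evidence, such as its image, followed by fresh mass and nutrient totals.

Each model's saved predictions then get scored on both versions, using mean absolute error and the mean residual ± 1.96 standard deviations. Paired columns and a count of revised meals will keep the report comparable with published results. I'll quote users the error range from the revised references.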